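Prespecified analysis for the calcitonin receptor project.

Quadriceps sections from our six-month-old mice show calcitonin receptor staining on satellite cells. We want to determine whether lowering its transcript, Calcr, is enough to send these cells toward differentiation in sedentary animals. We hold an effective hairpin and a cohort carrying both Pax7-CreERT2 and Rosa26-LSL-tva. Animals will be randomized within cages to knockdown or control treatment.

The first stage will establish whether delivery works here, since evidence is sparse and other laboratories report varying success. After tamoxifen and a three-day wait, concentrated RCASBP(A) with CMV-mCherry and U6-shRNA will be injected into the tail vein on three consecutive days. This schedule can label sufficient cells even though RCAS infects dividing cells more readily. Cardiotoxin pretreatment is excluded because it would end the quiescence under investigation.

The proportion of Pax7+ cells carrying mCherry will determine dose and sampling depth. We will also check background in injected mice without TVA, uptake of EdU given during dosing, and absence of fiber fluorescence at 72 hours.

The second stage will compare Calcr and scrambled hairpins in promptly fixed quadriceps three weeks after dosing. Unless fluorescent single cells in controls are above 95% Pax7+ and below 5% MyoD+, we will investigate unintended activation. Each animal will contribute its MyoD+ fraction and its whole-section ratio of fluorescent fibers to fluorescent single cells. Elevation of both will support a requirement for Calcr in the labeled subpopulation.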